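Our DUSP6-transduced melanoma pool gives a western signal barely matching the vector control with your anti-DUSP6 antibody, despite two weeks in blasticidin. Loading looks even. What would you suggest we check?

Our best bet is that the pool expresses little extra DUSP6. Most melanoma lines depend on ERK signaling, which DUSP6 suppresses, so high expressers can be lost while resistant low expressers take over. Feedback can also hide the transgene: BRAF- and NRAS-mutant cells already make plenty of DUSP6, and lowering ERK activity reduces that endogenous supply. A working pool could therefore match the control or even fall below it, so don't discard yours on total protein alone.

The quickest check is qPCR on both pools with transgene-specific primers and a pair in the endogenous 3′ UTR, including a no-RT control. Alongside it, blot for phospho-ERK, total ERK and your tag, if there is one. If transgene RNA is present and endogenous DUSP6 RNA or phospho-ERK is down, the construct is probably working and the pool may be usable. Confirm with another ERK target such as SPRY4, and describe the result as increased DUSP6 activity without implying more protein.

Low transgene RNA suggests counterselection, silencing or incomplete selection. Confirm that your blasticidin dose, usually 5 to 10 µg/mL, kills untransduced cells within about a week. Then transduce afresh and blot at 72 hours. Strong early expression that fades, with no lasting effect on ERK targets, calls for a doxycycline-inducible vector, which is also our preferred fallback. A catalytically inactive C293S control should be better tolerated if phosphatase activity is the problem.

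Abundant RNA with no change in signaling points toward protein turnover or a faulty construct. DUSP6 is short-lived, so try 10 µM MG132 for four hours in both pools, looking for a larger increase in the transduced cells, and sequence the plasmid.

To check our antibody, run lysate from 293T cells transiently transfected with your construct beside untransfected cells. A strong band near 42 kDa, plus any tag, clears both construct and antibody. A tag signal without a DUSP6 signal suggests an epitope problem, so compare the immunogen with your insert's species, isoform and tag position.

Finally, treating both pools overnight with 100 nM trametinib should largely remove endogenous DUSP6, leaving the transgene product easier to see and confirming the band's identity. Harvest at matched density, with protease and phosphatase inhibitors.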